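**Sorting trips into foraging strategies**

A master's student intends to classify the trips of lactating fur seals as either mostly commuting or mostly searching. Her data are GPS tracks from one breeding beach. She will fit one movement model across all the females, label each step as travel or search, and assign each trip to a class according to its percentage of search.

The customary two-state model gives intermediate movement no label of its own, so slow, winding stretches can be counted as travel. This happens unevenly among individual grey and harbour seals, which is reason to check whether fur seal trips change class.

Fit a second pooled model with focused search, broad search and transit, counting both searches as putative foraging. Recalculate each female's share, reclassify her trips and map the altered steps. If the classes hold, keep two states. If they move, use three where the altered steps are slow and winding, reporting each search separately. Otherwise, put both classifications in the thesis.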